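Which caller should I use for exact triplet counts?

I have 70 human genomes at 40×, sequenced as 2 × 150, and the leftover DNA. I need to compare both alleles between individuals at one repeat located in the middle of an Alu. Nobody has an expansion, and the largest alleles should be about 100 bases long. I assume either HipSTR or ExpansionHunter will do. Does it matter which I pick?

Accepted answer: I would trust neither for exact counts here. A 100-base allele fits in a read, yet very few reads cover it with adequate flanks. At an Alu repeat, both tools can disagree with long-read amplicons in most longer-allele carriers, though evidence across loci is thin.

Amplify from unique flanks and sequence all 70 deeply with long reads, because missed alleles can resemble ordinary homozygotes. Your genomes remain useful for SNP haplotypes. Deep nanopore coverage can still miscount, so stick to one basecalling model and size a subset independently before reporting exact numbers.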